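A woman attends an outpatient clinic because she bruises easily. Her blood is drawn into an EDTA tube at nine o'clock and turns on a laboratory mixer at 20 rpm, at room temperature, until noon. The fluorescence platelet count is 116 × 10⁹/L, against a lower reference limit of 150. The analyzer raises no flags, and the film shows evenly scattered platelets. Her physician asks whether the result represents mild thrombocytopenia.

Report 116 × 10⁹/L as measured, and interpret it as mild thrombocytopenia. The physician should compare it with earlier counts and follow it up in the ordinary way.

Time on a mixer matters when blood has been collected into citrate or magnesium sulfate. In those tubes, even gentle rotation produces clumps, and the platelets within them escape counting by either fluorescence or impedance. Three hours of rotation lowers a citrate count by about 30%, roughly twice the loss in a stationary tube and beyond the customary allowance of 10–20%. Magnesium sulfate, although stable when left upright, loses a similar share when rotated. A mildly low result from such a specimen often belongs to someone whose count is normal.

This specimen, however, was collected into EDTA, in which the same handling barely moves the count. Some people's platelets do clump in EDTA itself, but neither the analyzer nor the film suggests that here. No dilution factor or handling adjustment applies, and adding one would conceal a finding that deserves attention.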